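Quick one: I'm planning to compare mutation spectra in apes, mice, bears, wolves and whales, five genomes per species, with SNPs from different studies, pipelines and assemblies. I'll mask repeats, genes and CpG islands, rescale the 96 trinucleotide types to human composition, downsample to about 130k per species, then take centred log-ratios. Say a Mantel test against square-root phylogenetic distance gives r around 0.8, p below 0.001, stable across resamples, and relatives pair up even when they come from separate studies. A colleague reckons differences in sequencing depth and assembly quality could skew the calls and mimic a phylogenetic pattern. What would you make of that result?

Log-ratios and Mantel tests rely on well-filled categories and on measurement errors that don't follow the tree. Your counts are comfortable, averaging about 1,350 SNPs per type, so the question is whether pooled studies break the second assumption.

Your colleague's mechanism is real. Low depth loses heterozygotes, poor assemblies create false calls, and both can favour particular contexts. Downsampling won't remove that bias, so stability across resamples is no defence. But to produce r around 0.8, the errors would have to be large and shared by relatives, after you have masked the repeats where mapping is worst. Technical effects should mainly group species by study or data quality, whereas your relatives pair across studies. Relatives mapped to one reference could still share some artefacts, but that would hardly arrange the distances among the different clades too.

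I would take the result as good evidence of real phylogenetic signal in the spectra, with technical differences probably adding scatter. You can answer your colleague by showing that differences in depth and assembly contiguity predict spectrum distance much less well than the tree does. Since these are polymorphisms, the signal may include some biased gene conversion alongside mutation itself.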